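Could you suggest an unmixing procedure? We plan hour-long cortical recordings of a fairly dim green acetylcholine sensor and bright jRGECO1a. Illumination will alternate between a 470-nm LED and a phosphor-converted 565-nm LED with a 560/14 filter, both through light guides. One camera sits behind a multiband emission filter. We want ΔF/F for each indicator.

Your camera accepts both colours in every frame, and wherever a reading is open to several substances, the extras masquerade as the intended one. In chemistry, a nitric oxide donor can seem to survive its own breakdown because later products absorb at the wavelength used to follow it.

Unmixing would treat your red frames as pure jRGECO1a. If they contain green fluorescence, red ΔF/F will be diluted, and you will carry that contamination into the green correction.

They may well contain some. Your 565-nm LED has an additional peak around 425 nm, which can get past a 560/14 filter and excite the green sensor. First fit a 450-nm longpass to that excitation path. A green-only specimen that dims by more than the filter's normal loss shows that the leak was present.

With the longpass fitted, measure crosstalk both ways using purified proteins and a buffer blank at your powers and exposures. If red spillover is appreciable, calculate F470 − C × F565 before ΔF/F, where C is the red protein's blank-subtracted 470-to-565 signal ratio.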